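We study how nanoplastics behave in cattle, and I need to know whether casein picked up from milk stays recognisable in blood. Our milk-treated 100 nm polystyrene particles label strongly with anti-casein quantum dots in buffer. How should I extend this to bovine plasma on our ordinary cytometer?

Ensure that one twentieth of your signal would exceed background. In 50% plasma, labelling may fall to 5–20% even with casein retained and none free, although evidence across coatings is thin.

Keep particles near 10¹²/mL so that many cross the laser together, because dilution loses them in noise. Compare background-subtracted titration plateaus in buffer and plasma, unwashed, checking for free casein.

Dimness alone cannot establish casein loss. Wash plasma-treated particles and label in buffer to test retention, then put prelabelled particles into plasma to test optical interference. If both stay fully bright, plasma is hindering binding.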